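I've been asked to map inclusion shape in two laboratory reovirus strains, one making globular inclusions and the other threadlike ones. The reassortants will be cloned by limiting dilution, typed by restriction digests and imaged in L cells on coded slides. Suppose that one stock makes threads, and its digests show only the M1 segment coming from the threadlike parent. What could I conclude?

The obvious worry is that I'll see the shape I expect, but the coded slides take care of that.

What bothers me more is resting a causal claim on one culture whose purity is inferred from a few markers. A diluted inoculum can still contain several founders, and a typing reaction can favour one and hide the rest. It also says nothing about sequence away from its sites.

My threads might come from a second reassortant carrying some other segment of the threadlike parent, or from a mutation. Either way I'd overstate the case for M1. I don't know how often this happens in reovirus. In influenza, though, similarly cloned and typed stocks can hold both versions of a segment at levels Sanger sequencing detects, and often differ from their parents' sequences.

So I could say only that the detected genotype implicates M1, with mixture and mutation unexcluded. To go further, I'll sequence all ten segments from the imaged passage and both parents, checking the raw traces for paired alleles. I'll plaque-purify again, then type and image several subclones. Since those would share their founder's mutations, I'll also want threads to follow M1 in an independent cross and the reciprocal genotype.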